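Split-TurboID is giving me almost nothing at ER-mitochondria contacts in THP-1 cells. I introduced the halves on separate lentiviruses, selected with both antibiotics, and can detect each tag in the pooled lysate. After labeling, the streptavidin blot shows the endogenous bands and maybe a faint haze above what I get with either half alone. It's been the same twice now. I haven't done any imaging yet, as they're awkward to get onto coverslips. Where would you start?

I'd start by finding out whether both halves are in the same cells and on the right membranes. Double selection and a pooled blot can hide a population in which few cells express enough of both. Intracellular flow for the two tags will answer the first question in an afternoon. If double positives are scarce, sort using linked fluorescent markers or pick clones.

For imaging, settle the cells on poly-L-lysine in serum-free medium for 20 minutes, or stain in suspension and cytospin. Costain the tags with TOM20 and calnexin. If a half is mislocalized, lower its expression or change its anchor, and check that both fragments face the cytosol.

If those look right, the likely problem is low activity, since the split enzyme is much weaker than intact TurboID and contacts are small. Compare 4 hours and overnight at 50 and 500 µM biotin, with full-length TurboID as a positive control. Blot after streptavidin enrichment too, because your faint haze may be real labeling.

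If your constructs carry FKBP and FRB, include 100 nM rapamycin. Rescue means the halves work but rarely assemble unaided, though forcing them together can alter contacts.

Should that all fail, test the pair in HEK293T cells. Failure there calls for new linkers or orientations, while intact TurboID on each membrane offers a less specific fallback in THP-1.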